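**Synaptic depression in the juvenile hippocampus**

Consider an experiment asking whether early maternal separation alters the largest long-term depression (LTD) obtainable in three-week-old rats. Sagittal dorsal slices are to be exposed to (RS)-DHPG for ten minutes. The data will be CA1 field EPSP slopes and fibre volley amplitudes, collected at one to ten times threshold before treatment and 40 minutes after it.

Compare 100 µM with 1 mM in a few interleaved slices before choosing a concentration. The customary 100 µM is only about half-maximal in sagittal dorsal slices from young adult male rats, and a similar shortfall in juveniles would entangle capacity with sensitivity to the agonist.

Use slices of matching origin and cut, and dissolve the drug freshly in saline, checking the pH. Plot EPSP slope against volley amplitude, and express LTD as the percentage fall in the gradient. Accept the 1 mM response provided that volleys are preserved and joint mGlu1 and mGlu5 blockade prevents it. Otherwise, retest at 300 µM.

Where the two concentrations depress transmission similarly, retain 100 µM. Where the higher does clearly more, a curve is required, since a single point cannot establish a plateau. Expose separate slices to no drug, 10, 30, 100 and 300 µM, and 1 and 3 mM. Verify agreement between the last two, fit a variable-slope curve for each rearing group, and compare the maxima separately from the EC50s.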